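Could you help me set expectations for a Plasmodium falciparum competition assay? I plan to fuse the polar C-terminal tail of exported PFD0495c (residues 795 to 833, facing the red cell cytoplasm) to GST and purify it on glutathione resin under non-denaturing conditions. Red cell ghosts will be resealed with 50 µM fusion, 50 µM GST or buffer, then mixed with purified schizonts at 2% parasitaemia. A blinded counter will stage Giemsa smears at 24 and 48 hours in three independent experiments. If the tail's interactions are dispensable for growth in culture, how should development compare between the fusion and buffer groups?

Besides the tail's specific interactions, your fusion ghosts differ from buffer ghosts in carrying GST, extra protein and a short polar peptide, so it is worth asking whether that load could itself hinder parasites. At roughly 31 kDa, 50 µM fusion is about 1.5 mg/mL, which is small beside the haemoglobin retained in ghosts that support growth. It adds about 0.05 mOsm to a solution of roughly 300 mOsm. Even ten net charges per molecule would bring only about 0.5 mM of counterions. Those contributions would need to be far larger to disturb resealing or development through bulk effects. Your equimolar GST group tests the tag and protein load. It does not match the tail's charge, but polarity alone gives little reason to expect a 39-residue tail to be toxic.

The other difference is whatever accompanies the protein from purification. Lysis and resealing stress is shared by all groups and should cancel, whereas glutathione and elution buffer cancel only if matched. Ordinary exchange of both proteins into the resealing buffer takes care of that, and the GST group would reveal a shared carryover effect.

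If the tail's interactions are dispensable, development should be essentially the same in the fusion and buffer groups, with GST alongside them. At 24 hours, expect similar parasitaemia, mostly rings and perhaps young trophozoites. At 48 hours, expect similar progression to late trophozoites and schizonts, possibly with some new rings, depending on how mature the starting schizonts were. Ghosts may support less invasion than intact red cells, but that will affect all three groups, with no fusion-specific delay or arrest.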